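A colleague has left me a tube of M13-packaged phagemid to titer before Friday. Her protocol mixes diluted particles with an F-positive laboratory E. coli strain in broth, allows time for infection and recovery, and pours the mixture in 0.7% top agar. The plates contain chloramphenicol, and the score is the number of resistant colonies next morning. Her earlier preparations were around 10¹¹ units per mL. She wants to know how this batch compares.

A phage titer in 0.7% top agar makes me pause. When the readout is plaques, a layer that firm can understate the titer severalfold, probably because progeny phage must move through the gel to clear a visible area. For that job I would start with 0.3% ordinary agar and check that the count had plateaued. I would also be wary of agarose, which can make plaques narrower and fewer.

Here, though, I am scoring resistant colonies. The particles deliver their DNA in broth, before any agar is added, and each transduced cell then grows where it sits. No phage has to travel through the gel to produce the signal. Softening the overlay has no such loss to fix, so I will follow her protocol as written.

1. I will grow the host to mid-log phase at 37 °C so that it carries the pili needed for infection.
2. I will make tenfold dilutions through 10⁻⁹, changing tips at each transfer.
3. For each of the last three dilutions, I will mix 0.1 mL with an excess of cells, in duplicate, and use her infection and recovery times.
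4. I will pour each entire mixture in 0.7% top agar on a chloramphenicol plate. Cells alone and particles alone will serve as controls, and neither should give colonies.
5. Once the layers have set, I will incubate overnight and count plates with roughly 30 to 300 colonies, including those within the agar.
6. I will divide the mean count by the product of 0.1 mL and the dilution, and check that neighboring dilutions differ by about tenfold.

I will give her the result in transducing units per mL. Because the strain, timing and plating match her earlier assays, she can compare the batches directly.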